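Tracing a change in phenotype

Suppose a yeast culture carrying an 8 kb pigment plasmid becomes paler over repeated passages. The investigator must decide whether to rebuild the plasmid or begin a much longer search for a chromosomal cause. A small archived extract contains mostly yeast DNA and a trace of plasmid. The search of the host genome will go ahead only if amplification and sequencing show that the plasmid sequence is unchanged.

Excluding a plasmid mutation requires evidence at every position. PCR with adjacent, outward-pointing primers cannot supply it, since some 50 bases of the product merely repeat the oligos. A mutation there could send the investigator into the host genome needlessly.

Turn the primers toward one another instead. Choose unique, nonoverlapping sites spanning about 130 bp, and amplify with PrimeSTAR GXL. Intuition predicts that the short fragment will win outright, but a second product also accumulates. It starts at one primer, passes the other site, travels around the plasmid and crosses its starting site before ending at the second primer. Here it measures 8.13 kb and includes both sites internally.

Purify this larger band, sequence it and join the duplicated ends of the assembly. Remove terminal primer bases, and read each site from sequences extending beyond the primer's 5′ end. Only then compare the plasmid with its map.

Detection of mutations beneath the primers follows from this structure but lacks direct testing. A second pair placed elsewhere provides a check before committing to the chromosomal search.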